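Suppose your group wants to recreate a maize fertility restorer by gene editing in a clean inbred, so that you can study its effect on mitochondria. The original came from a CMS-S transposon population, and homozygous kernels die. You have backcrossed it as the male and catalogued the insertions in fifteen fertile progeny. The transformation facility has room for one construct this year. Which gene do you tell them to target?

You may be tempted to pick whatever all fifteen share. But think about the pollen that made those plants. A grain worked only if it was restored, and knocking out any of many genes will do that. Your backcross was also a selection for new restorers. One fertile plant may lack your mutation altogether, and you could spend the year editing a bystander. More sequencing won't save you, because the absence is real.

So first, and most importantly, budget for exceptions. Nobody knows their rate well, so let's try 5%. Your chance of losing the true insertion is one minus 0.95 to the fifteenth power, a little over half.

Second, add up the binomial probabilities of zero exceptions, one, two and so on, until you pass 95%. Here you stop at two, so keep anything in thirteen or more plants. What does that cost? Fewer than one in two hundred unlinked insertions heterozygous only in the father will slip through.

Third, look at the pedigree. New restorers are inherited, so a whole branch of absences may be one event. Rank your candidates by agreement, but don't let a perfect score push the runners-up off the list.

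Fourth, genotype a bigger family and revise that 5%. Recheck noncarriers by PCR and cross them to heterozygotes for the original restorer, all in S cytoplasm. If about half the kernels are defective, the mutations are allelic and your candidate is in trouble. If the kernels are normal, you've found another restorer and your candidate survives.

Fifth, separate linked candidates. Pollinate a carrier with a normal-cytoplasm nonrestorer, and ask which recombinants make roughly 50% starch-filled pollen.

Last, seek independent alleles that restore fertility and fail to complement the seed defect. A 5′ untranslated region insertion with no phenotype settles nothing, since the gene may still work. Then order your construct.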